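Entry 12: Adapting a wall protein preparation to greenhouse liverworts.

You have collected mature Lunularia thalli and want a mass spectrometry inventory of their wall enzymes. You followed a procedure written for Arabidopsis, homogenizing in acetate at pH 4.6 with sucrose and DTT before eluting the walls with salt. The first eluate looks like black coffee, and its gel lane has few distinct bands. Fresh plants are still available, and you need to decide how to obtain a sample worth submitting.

Start again with 10 mM tris(2-carboxyethyl)phosphine (TCEP) in the buffer before the tissue is disrupted. The color probably comes from oxidized phenolics, which can become attached to proteins. DTT is mostly in its unreactive form at this pH, whereas TCEP stays active. Do not count on gel filtration to rescue the old eluate, or on an ordinary total phenolics reading to rule out the problem.

1. Harvest and wash thallus tips, using your oldest plants for the pilot. As a guide, Marchantia requires about 4 g when young and 35–40 g when mature, since older tissue gives much less protein.
2. Chill 5 mM sodium acetate containing 0.4 M sucrose and polyvinylpolypyrrolidone, starting at 1%.
3. Immediately before use, add 10 mM TCEP, 20 mM DTT and protease inhibitors. Reset the pH to 4.6, because TCEP hydrochloride exceeds the capacity of this buffer.
4. Blend in plenty of buffer for 30 seconds at 4°C, and spin for 15 minutes at 30,000 g. Repeat with 0.6 M and then 1 M sucrose in acetate.
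5. Rinse the walls thoroughly with acetate over 25 µm mesh, powder them in liquid nitrogen, and freeze-dry them.
6. Extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, both in acetate. Combine the extracts and desalt them.
7. Confirm that replicate preparations give the same clear SDS-PAGE bands.

Some tan color is normal, because TCEP restrains oxidation but leaves the phenolics present. In Marchantia, expect roughly 30–45% of identifications to be predicted wall proteins. Covalently anchored proteins will be missed.

Support for this remedy is limited to paler extracts and workable proteomics in Marchantia, with no measured increase in yield. For Lunularia, split a harvest, prepare it with and without TCEP, and compare color and bands. Ascorbate and TCEP on its own remain unproven alternatives.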